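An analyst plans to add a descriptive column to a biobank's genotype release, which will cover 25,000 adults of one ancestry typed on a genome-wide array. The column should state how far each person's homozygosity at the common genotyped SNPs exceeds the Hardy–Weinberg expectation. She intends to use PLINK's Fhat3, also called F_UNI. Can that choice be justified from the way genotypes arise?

Take a SNP with allele frequencies p and q = 1 − p. With proportional heterozygote deficit F, a person carries two, one or zero copies of the first allele with probabilities p² + Fpq, 2pq(1 − F) and q² + Fpq.

Score these genotypes q/p, −1 and p/q. The expected score is

(pq + Fq²) − 2pq(1 − F) + (pq + Fp²) = F(p + q)² = F.

Averaging the scores over SNPs gives F_UNI. Every homozygous site counts, wherever it lies.

That property matters when a trait is regressed on F_UNI to estimate inbreeding depression from human array calls. Sites outside long runs of homozygosity contribute variance with little trait signal, so the slope is smaller than that of F_ROH, the genome fraction inside runs. F_ROH is the default for that job, checked by fitting both because findings vary among labs.

This column, however, is meant to describe common-SNP homozygosity itself. Sites outside runs belong to that quantity, and F_UNI predicts it better than F_ROH does. She should run `--ibc` on the autosomal genotypes and release Fhat3.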